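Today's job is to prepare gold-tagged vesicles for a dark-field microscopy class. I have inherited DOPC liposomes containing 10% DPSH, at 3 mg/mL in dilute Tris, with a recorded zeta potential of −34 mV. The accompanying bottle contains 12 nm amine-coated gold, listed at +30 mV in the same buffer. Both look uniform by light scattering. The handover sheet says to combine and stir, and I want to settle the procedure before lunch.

I will add the liposomes straight to the stirring gold, as the sheet says. DPSH membranes resist decoration when the particles are also negative, as citrate gold is, because repulsion prevents contact. This bottle reads +30 mV, so the two surfaces already attract and neither needs altering. After two hours at room temperature, I will compare the mixture with both stocks, looking for an increased Z-average and a narrow distribution without free gold or clumps. I will then keep the highest loading that remains stable.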